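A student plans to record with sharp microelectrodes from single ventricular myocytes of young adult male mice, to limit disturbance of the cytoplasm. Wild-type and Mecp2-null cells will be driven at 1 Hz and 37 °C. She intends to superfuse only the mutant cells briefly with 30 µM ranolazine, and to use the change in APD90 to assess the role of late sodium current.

**1. Which way will APD90 move, and what should she apply to reduce it?**

It will rise. Ranolazine at this concentration delays repolarization in these myocytes, although it suppresses late current and they have very little IKr. Eliminating one off-target does not make a drug selective, and neither does changing the electrode. She should apply 10 µM eleclazine, which reduces APD90.

**2. Why is treating only the mutants insufficient?**

Eleclazine also abbreviates wild-type action potentials, sometimes by much the same proportion. Without treated normal cells, she could mistake an ordinary response for evidence of a pathological current. She needs percentage changes from baseline in both genotypes, each compared with vehicle given over the same period.

**3. When may she say that late current helps set APD90?**

Eleclazine alone is not enough, because the target responsible for its shortening effect is unproven. She should test a second, chemically unrelated selective blocker and make the claim if it produces shortening as well.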